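Anyone trained on mouse blood expects a Ly6G-positive cell to be a neutrophil. In the distal colon, however, ordinary lining cells make plenty of Ly6G and inflate the count. Stricter thresholds and antibody controls can't fix this, because the protein is really there. A marker's specificity depends on which other cells are present, something we ask users to consider when troubleshooting a sort.

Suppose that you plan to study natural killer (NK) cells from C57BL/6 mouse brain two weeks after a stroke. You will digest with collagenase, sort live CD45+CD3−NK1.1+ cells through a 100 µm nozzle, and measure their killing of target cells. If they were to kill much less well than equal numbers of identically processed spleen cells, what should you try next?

That comparison assumes that one gate collects the same cells from both organs. Injured brain has abundant microglia and macrophages, which could share NK1.1 much as the colon's lining shares Ly6G. They would dilute the killers in each well, making normal NK cells seem both numerous and suppressed.

We have grounds to suspect this from symptomatic SOD1-G93A spinal cord, where microglia and CD45-high F4/80+ cells can stain for NK1.1, and microglia raise expression of its gene. A fuller gate there doesn't establish more NK cells. Results differ among labs, and may not extend to stroke.

Before changing the assay, restain with CX3CR1, F4/80, NKp46 and CD49b, and display your original population on CD45 versus CX3CR1. If myeloid cells are present, sort again for CD45-high CX3CR1−F4/80−CD3− cells with all three NK markers. Leave CD11b out of the exclusion channel, since mature NK cells express it, and repeat the assay with matched numbers.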